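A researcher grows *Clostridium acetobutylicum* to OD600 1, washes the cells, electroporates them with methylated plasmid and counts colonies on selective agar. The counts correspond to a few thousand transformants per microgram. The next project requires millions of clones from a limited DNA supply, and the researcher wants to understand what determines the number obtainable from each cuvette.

The harvest density stands out. For a fixed DNA dose, transformants equal cells pulsed × fraction surviving × fraction of survivors acquiring plasmid. Waiting supplies severalfold more cells, but may reduce the last factor far more. Cell supply is proportional to density × volume, so volume can replace waiting. Harvesting at OD600 0.2–0.25 therefore calls for about five times the culture. Wash those cells twice in cold anaerobic buffer and concentrate them 200-fold. The uptake explanation is untested and outcomes across laboratories are mixed, so compare early and late harvests yourself at identical cell concentration and recovery time.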